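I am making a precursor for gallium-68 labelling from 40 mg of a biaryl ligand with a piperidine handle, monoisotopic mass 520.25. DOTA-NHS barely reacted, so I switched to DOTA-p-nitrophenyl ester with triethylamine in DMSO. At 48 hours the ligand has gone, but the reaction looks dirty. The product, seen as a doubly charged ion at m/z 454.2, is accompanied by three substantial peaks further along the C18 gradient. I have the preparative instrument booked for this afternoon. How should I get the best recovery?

Move your booking back, as you will probably want to warm this reaction for three hours first. Losing the starting amine tells you that the amide has formed, but part of the conjugate may still bear up to three extra p-nitrophenyl groups on its DOTA. A better gradient would only separate that usable material more cleanly into the waste.

First, look at the spectra under the late peaks. The family follows M = 520.25 + 386.18 + 121.02n, and its doubly charged ions lie 60.5 apart. Beyond your product, expect m/z 514.7, 575.2 and 635.8. Amounts may differ between reagent lots, and if you find none of these ions you can go directly to purification.

Second, assuming they match, put the reaction as it stands in a 70 °C block and stir for about 3 hours. The extra groups come off and leave the compound you want. Do not add TFA or strip the triethylamine beforehand, because the base should help the cleavage. Unless you know your ligand tolerates this, run an aliquot ahead of the rest.

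Third, analyse a cooled sample. Success means that the three late peaks vanish as the product increases. Yellow colour or rising p-nitrophenol proves little, since unused ester produces both.

Fourth, give any stubborn adducts more time, sampling hourly and stopping if decomposition begins. If the DMSO is very dry, you could test a trace of water on a small portion, though this is only a reasonable guess.

Finally, let the mixture cool, remove the solvent and run C18 HPLC with water/acetonitrile containing 0.1% TFA. Follow 317 nm to avoid p-nitrophenol. Lyophilize only fractions that reach 95% purity and show no adducts or metal complexes.

Nobody can promise a particular improvement, and these conditions have not been optimized. Comparing your traces before and after heating will show what you gained.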